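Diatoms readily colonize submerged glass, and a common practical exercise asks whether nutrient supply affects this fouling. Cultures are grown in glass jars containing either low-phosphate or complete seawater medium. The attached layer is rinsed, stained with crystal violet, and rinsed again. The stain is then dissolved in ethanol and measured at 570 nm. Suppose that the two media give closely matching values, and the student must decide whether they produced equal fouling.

Equal extracts imply equal staining only if both layers surrender the same proportion of their dye. Growth conditions can alter a layer's composition and hence how much stain ethanol leaves behind, an error that replication cannot expose. Before accepting the match, drain every jar and replace the ethanol with an equal volume of 10% (v/v) acetic acid, even where no color shows. Elute for one hour, read at 570 nm against the acid, and compare the media for each fraction. A difference in the second fraction shows that the first comparison was incomplete.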